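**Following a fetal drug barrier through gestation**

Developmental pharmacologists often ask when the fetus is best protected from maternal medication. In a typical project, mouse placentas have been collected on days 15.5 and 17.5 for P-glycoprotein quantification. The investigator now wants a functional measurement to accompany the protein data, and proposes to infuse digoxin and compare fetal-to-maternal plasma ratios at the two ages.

The choice of substrate largely decides whether this comparison can succeed. Mouse placental P-glycoprotein occupies a membrane between two syncytial layers whose cytoplasms communicate through connexin26 channels. Digoxin has low membrane permeability and is thin enough to fit those channels, so it is thought to evade the transporter. Although excellent for brain studies, it can give a nearly flat placental profile while activity changes. Paclitaxel, a broader and more lipophilic molecule, should be used instead.

At each age, infuse wild-type and knockout pregnancies to a confirmed plateau, starting from about 3 µg/h subcutaneously for 48 hours. Determine unbound fractions in fetal and maternal plasma by equilibrium dialysis for every group, and calculate:

Unbound ratio = total ratio × fetal unbound fraction / maternal unbound fraction.

This correction is essential because fetal albumin rises about threefold over these two days, and extra binding can masquerade as weaker efflux. Finally, divide the knockout ratio by the wild-type ratio at each age to isolate the transporter's contribution. This also checks the probe, which matters because the size rule rests on few drugs.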